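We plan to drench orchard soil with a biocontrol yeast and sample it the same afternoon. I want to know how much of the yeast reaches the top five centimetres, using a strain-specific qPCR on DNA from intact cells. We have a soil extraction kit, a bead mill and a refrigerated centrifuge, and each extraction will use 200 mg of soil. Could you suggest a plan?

A quick extraction could understate delivery. Freshly added bacteria yield less DNA, on average, from soil lysed whole than when cells are separated first. Yeast needs its own test, and labs disagree even about bacteria.

Wash the soil with PBS-EDTA, then trypsin followed by inhibitor, spinning at 500×g after each wash. Pellet the pooled supernatants at 10,000×g and bead-beat that pellet with the solids, because slow spins settle yeast too. In triplicate, compare yeast and native 16S yields against washed soil lysed whole. Switch if separation recovers more yeast DNA.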